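Why might a busy cell give a blank assay? Yeast self-digestion is measured by the buildup of an activated enzyme. An active mutant can look normal while growing, probably because division keeps diluting that enzyme, and halting division lets the difference emerge. Any accumulated signal depends on how fast it drains away.

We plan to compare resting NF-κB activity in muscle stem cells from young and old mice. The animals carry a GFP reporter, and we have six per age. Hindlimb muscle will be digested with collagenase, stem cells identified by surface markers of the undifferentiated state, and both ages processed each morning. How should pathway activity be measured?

This population is defined by a state that its members can abandon, so activity that encourages leaving will be underreported. Green cells correspond to the yeast enzyme, and differentiation to dilution. Counting them could make old muscle seem less active. Because whole cells would be leaving, arresting division is no dependable fix.

In blood stem cells, the reporter-positive percentage can fall with age while signaling rises, possibly through such exit and undetected weak activity. For muscle this is a suspicion, to be checked as follows.

1. Base the comparison on endogenous phospho-p65 and target transcripts in promptly processed cells.
2. Confirm reporter induction at both ages with a known stimulus, such as TNF.
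3. Compare self-renewal of sorted GFP+ and GFP− cells, remembering that proving exit requires fate tracing.
4. Report a decline only if the endogenous measures decline.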